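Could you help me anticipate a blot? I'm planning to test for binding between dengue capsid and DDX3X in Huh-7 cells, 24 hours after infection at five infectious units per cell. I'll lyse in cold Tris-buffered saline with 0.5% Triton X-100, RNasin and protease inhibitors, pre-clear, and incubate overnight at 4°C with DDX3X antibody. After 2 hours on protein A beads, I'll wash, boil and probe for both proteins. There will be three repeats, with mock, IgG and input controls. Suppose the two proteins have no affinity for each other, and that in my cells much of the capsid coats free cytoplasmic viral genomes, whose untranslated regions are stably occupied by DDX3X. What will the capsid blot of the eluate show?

With no affinity between the proteins, the obvious expectation is that the antibody brings down DDX3X and leaves the capsid blot of the eluate blank.

However, immunoprecipitation recovers whatever is attached to the bait, and here both proteins sit on the same viral genomes. That link would have to break for the lane to stay empty. Cold saline with 0.5% Triton generally preserves such complexes, RNasin protects the RNA, and you have no nuclease step. Even with some overnight nicking, each captured genome could carry many capsid molecules. Mock and IgG controls cannot expose this, because the recovery really does depend on infection and DDX3X.

To distinguish bridging from binding, split a lysate made without RNasin and treat half with RNase A/T1. Confirm digestion, since capsid can shield RNA. Bridged capsid should fade while DDX3X recovery holds.

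As planned, expect a reproducible capsid band at roughly 12–14 kDa in the infected DDX3X eluate, with little or none in mock or IgG eluates, even though the proteins never bind each other.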